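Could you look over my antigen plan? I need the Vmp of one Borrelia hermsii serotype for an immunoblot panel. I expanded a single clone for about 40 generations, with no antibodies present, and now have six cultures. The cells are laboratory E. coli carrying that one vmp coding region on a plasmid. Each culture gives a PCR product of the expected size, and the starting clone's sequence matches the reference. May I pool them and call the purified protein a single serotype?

Yes, go ahead and pool them. Serotype purity becomes a worry when the antigen comes from B. hermsii itself. That organism keeps an archive of silent vmp genes and spontaneously copies them into its expression locus. Variants therefore arise even without antibodies, and most day-10 cultures from SCID mice should be expected to be mixed.

Your cells, however, are E. coli holding one cloned coding region. They have no silent vmp archive to copy from, so 40 generations of growth cannot give you another serotype. You have no reason to shorten the expansion or search for switched variants, and the usual recombinant protein workflow applies.

1. Maintain plasmid selection and induce expression as you normally would.
2. Check on a protein gel that the cultures make a product of the expected size.
3. Pool the cells and purify the protein.
4. Confirm its identity by immunoblot, assess host protein contamination, and measure the concentration.

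You can then aliquot the batch and label it with the serotype of the cloned gene.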